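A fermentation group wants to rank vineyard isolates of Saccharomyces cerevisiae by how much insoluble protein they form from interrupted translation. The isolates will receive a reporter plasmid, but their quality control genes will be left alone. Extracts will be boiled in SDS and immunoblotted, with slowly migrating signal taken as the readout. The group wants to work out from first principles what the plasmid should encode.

A visible aggregate requires a chain to stall, escape destruction, gain a tail, accumulate and reach the blot. Each requirement fixes part of the design.

Ltn1 ubiquitylates stalled chains on lysines, sending them for degradation. Removing those lysines favours Rqc2's aggregation-promoting alanine-threonine (CAT) tails. Therefore, replace every lysine with arginine, leaving none in tags or junctions, and use yeast-preferred codons to avoid extra stalls.

Accumulation is the decisive requirement that is easily missed. Aggregation depends on concentration, and the substitutions can deplete the carrier itself. Lysine-free GFP accumulates poorly, possibly through misfolding. Stalled at rare arginine codons, it is tailed but shows no aggregates in plain extracts. Therefore, choose HA-tagged Protein A ZZ, which tolerates lysine removal.

The stall must not restore lysines, as translating a poly(A) tail would. Therefore, follow ZZ with a hammerhead ribozyme and in-frame GFP, without an intervening stop. Ribosomes halt at the cut end.

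Carrier abundance must be measurable apart from stalling. Therefore, make four constructs, with and without lysines, each with and without a stop before the ribozyme. Compare the stop controls first, and distrust the carrier if its lysine-free band is much weaker.

Aggregates sediment at 16,000 g and barely enter gels. Therefore, clear at about 1,000 g for five minutes, boil in SDS and transfer the stack too.

It follows that the lysine-containing stalled chain should mostly vanish, while the lysine-free one gives a tailed smear just above monomer size and a much slower aggregate smear. Score them separately. A discrete full-length fusion comes from uncleaved mRNA. Deleting RQC2 in a control strain should remove both smears.

This reasoning rests on qualitative evidence that does not separate carrier from stall trigger. Keep the combination intact, and confirm aggregates in an untreated laboratory strain before ranking isolates.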